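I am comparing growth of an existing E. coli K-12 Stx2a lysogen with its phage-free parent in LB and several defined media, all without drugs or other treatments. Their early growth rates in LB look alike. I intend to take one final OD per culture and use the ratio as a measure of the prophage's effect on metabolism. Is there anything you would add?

Identify the phage first. With the O104:H4 outbreak phage or a close relative, normal exponential growth in LB can end in an early stationary collapse to roughly 10-30% of parental final OD, apparently from spontaneous induction. Your ratio would count that as metabolism. Evidence covers few strains, and 933W lysogens can release no detectable phage uninduced, so pilot yours.

In every medium, follow OD for 24 hours and measure the phage-to-chromosome ratio by qPCR. Divide the final whole culture's ratio by the starter's. A large rise with declining OD suggests lysis, while deficits unrelated to copy increases suggest metabolic cost.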